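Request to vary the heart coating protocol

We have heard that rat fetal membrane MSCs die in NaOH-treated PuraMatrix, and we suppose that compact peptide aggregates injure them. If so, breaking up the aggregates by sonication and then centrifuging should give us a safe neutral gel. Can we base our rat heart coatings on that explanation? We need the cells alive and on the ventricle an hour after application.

The extra death within ten minutes is real, and aggregates may cause it. Unmixed base or shear from pipetting into set gel could also be responsible, so do not build on that explanation.

1. Reserve the processed neutral gel for brief dish work. It spares cells at ten minutes, though sonication alone may not be why. It also almost disappears from a beating heart within an hour, possibly through fragmentation rather than pH.
2. Sonicate 2.5% stock without neutralizing it, to lower its viscosity. Acidic gel stays on the heart, and at 0.8–1.0% it supports survival as well as saline for an hour.
3. Combine 26 µL with 14 µL of 57% (w/v) sucrose. These amounts give final concentrations of 0.8% peptide and 10% sucrose.
4. Gently add a million cells in 40 µL Hanks' balanced salt solution only when the heart is exposed, because salt starts gelation.
5. Spread it dropwise at once, while it is still workable.

Use this acidic coating, which works whichever explanation is right.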